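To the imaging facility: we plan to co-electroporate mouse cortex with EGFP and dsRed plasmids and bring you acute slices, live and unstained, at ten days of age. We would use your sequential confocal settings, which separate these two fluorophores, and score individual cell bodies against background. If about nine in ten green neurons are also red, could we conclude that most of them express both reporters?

A high rate of coincidence is only meaningful if one target cannot generate both signals. A probe that binds two targets breaks that condition, and this pair has a known example. Some rabbit anti-RFP antibodies also bind EGFP, making EGFP-only cells appear double-positive while dsRed-only cells remain red-only. Near-complete overlap in stained tissue can therefore be false.

That error needs an antibody, and your slices will contain none. Each colour will come from the protein's own fluorescence, collected with settings that distinguish them. So yes, the result would show that most green neurons express both. Book the session as planned, count the green cell bodies that are also red, and report that fraction for each animal.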